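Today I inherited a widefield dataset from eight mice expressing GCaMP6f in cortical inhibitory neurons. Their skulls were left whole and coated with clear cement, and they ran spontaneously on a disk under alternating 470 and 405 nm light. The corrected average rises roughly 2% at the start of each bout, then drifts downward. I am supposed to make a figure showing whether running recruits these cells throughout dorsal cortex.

My instinct is that anything this quick must be neuronal, but I cannot rely on speed. Less blood in the light path means a brighter image, and beneath an intact skull, a calcium-blind fluorophore can show the same upswing and downward drift. Two percent is well within the range of vascular effects. Nor does "corrected" settle anything, because 405 nm light is absorbed differently and reaches different depths.

What I need above all is a set of mice with plain GFP in the same inhibitory population. They must have the same cement, illumination, and disk. No drugs were used here, or I would repeat those too. If we can do new surgeries, I will also request glass windows for both lines. I would expect little fast artifact there, although the slow drift should survive.

I will use one script for everyone, with the same correction and ΔF/F = (F − F0)/F0, where F0 is the stationary baseline. Then I will line up bout starts and compare the lines area by area at comparable speeds.

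The GFP curves get examined first, both just after onset and several seconds later. This concern traces back to just one lab, and our correction might work. Flat curves would show that, while any bump or dip estimates what it misses. If I retune it, I must test it on GFP animals I did not fit.

Next I will plot indicator minus GFP, drawing bootstrap samples of mice and then bouts. Since the lines differ in brightness and background, only an unmistakable excess counts. A movement-matched comparison with excitatory cells would strengthen the case, and I want two-photon recordings of somata for the main claim.

Running probably does recruit some of these cells. For now, though, my caption will read: "Fluorescence increased and then decreased after running began. Blood-related changes may persist after correction, so the neuronal component has not been established."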